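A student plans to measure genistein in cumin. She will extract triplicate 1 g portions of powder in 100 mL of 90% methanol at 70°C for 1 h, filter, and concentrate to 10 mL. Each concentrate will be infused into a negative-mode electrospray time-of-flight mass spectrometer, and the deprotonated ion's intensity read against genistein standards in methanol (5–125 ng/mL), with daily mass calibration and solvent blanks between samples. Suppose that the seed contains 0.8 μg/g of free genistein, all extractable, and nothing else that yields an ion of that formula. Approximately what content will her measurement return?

The concentrate is infused with no chromatography or cleanup, while the standards are in clean methanol. Genistein therefore has to ionize alongside everything else extracted from the cumin, and the calibration holds only if that material leaves its response unchanged.

Complete recovery gives 0.8 μg in 10 mL, or 80 ng/mL, within the standard range. But if roughly a tenth of the powder dissolves, the concentrate also holds about 10 mg/mL of sugars, phenolics, lipids and salts, a roughly 100,000-fold excess. These compete for charge and droplet surface, so strong suppression is expected. Mass calibration and solvent blanks cannot reveal it, and the triplicates will share the bias.

Her result will most likely be far below 0.8 μg/g, plausibly by tenfold or more, and genistein may go undetected. The exact figure cannot be predicted. She should clean up the extract, separate it by liquid chromatography, and quantify with isotope-labelled genistein or standard addition. Comparing a spike's response in extract and in methanol would measure the suppression.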